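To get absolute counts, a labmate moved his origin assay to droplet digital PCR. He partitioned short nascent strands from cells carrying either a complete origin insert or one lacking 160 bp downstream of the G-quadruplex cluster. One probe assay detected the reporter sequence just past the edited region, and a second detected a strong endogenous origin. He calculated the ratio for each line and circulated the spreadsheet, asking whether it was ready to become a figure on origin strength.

The figure needs another measurement first. Droplets count the molecules spanning a target accurately, but the number of those molecules depends on where the target lies in the nascent strand peak. His deletion draws the reporter target 160 bp nearer the motifs. That could raise the count about twofold with no gain in firing, and long strands do not prevent it.

He should design a second insert-specific assay 160 bp deeper into the reporter for the deletion line. Measured from the 3′ end of the last required G-quadruplex along the G-rich strand, the two amplicon midpoints should then agree within about 20 bp.

For each assay, he should divide the target-to-reference ratio in nascent strands by the same ratio in that line's genomic DNA, which also accounts for copy number. A site about 5 kb away supplies background.

Because the expected size comes from sparse qPCR evidence, he should check it by running assays at several matched distances in at least two clones per construct. A consistent gap supports different strengths, while a displaced or flattened peak cannot be summarised by one count.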